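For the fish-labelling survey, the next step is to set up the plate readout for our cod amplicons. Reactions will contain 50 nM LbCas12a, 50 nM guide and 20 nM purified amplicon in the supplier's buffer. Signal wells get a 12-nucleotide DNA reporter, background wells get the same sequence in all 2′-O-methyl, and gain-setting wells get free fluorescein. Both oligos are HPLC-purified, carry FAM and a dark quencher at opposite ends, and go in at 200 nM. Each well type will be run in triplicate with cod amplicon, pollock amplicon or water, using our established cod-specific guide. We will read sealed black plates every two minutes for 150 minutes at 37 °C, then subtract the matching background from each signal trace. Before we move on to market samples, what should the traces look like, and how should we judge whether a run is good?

With 20 nM cod amplicon, we could have one activated enzyme for every ten reporters, so the DNA signal should climb steeply and plateau, probably within tens of minutes. Pollock and water should stay nearly flat. So much pollock amplicon could produce a late creep, but an established guide makes serious cross-reaction unlikely. Purification removes most leftover primers that would compete with the reporter, sealing limits evaporation, and the fluorescein wells will reveal drift.

We are less sure what becomes of the 2′-O-methyl oligo. Subtraction assumes it stays intact and dark, yet in the cod wells it spends 150 minutes with abundant active nuclease. The modification should slow cleavage greatly but may not abolish it, and binding alone could separate FAM from its quencher somewhat. HPLC purification removes free dye beforehand but prevents neither process.

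If that happens, the background will rise only with cod and may keep rising after the DNA reporter is exhausted. We would then subtract real target-dependent signal, and a good reaction would appear to peak and decline. We cannot predict the size of this effect, but comparing the cod, pollock and water background wells will expose it.

Let's run the plate as designed and inspect the raw traces before subtracting. A good run has all three cod replicates rising promptly to similar plateaus within detector range, pollock close to water, and steady fluorescein. If the three backgrounds overlap, we subtract as planned. If the cod background alone climbs, we use the DNA reporter with water as the blank instead, and keep the run.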